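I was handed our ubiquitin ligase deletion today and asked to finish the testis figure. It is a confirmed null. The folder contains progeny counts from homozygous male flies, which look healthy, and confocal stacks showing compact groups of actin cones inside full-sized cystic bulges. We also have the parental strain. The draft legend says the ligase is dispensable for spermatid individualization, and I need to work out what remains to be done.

My first instinct was to approve the legend, since three observations agree. But none of them shows a membrane around a spermatid. The progeny tell me only that some cysts work, and cones can push a bulge along while leaving spermatids joined. I could have this same folder with something like half the cysts failing outright. There is too little evidence to say how likely that is, so I need transmission electron microscopy.

I will fix null and parental males together at three days old, starting with six of each, and cut testis cross-sections. Before looking, I will set my acceptable difference at ten percentage points for each score.

Staging comes first, or I will mistake young syncytial cysts for failures. I want central cysts with differentiated mitochondrial derivatives and a dense major derivative. That density appears before individualization, so the parental sections must tell me how many unfinished cysts slip through.

My spreadsheet needs two separate columns. One asks whether all 64 spermatids are individually enclosed, each with one axoneme and its derivatives, or whether axonemes lie together in common cytoplasm. The other asks whether cytoplasm was cleared, because a wrapped spermatid can still carry large fingers of it. Persistent active effector caspase behind the bulge would back up that second score, assuming the null stains.

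I will enter each cyst once and calculate fractions by male. Even zero failures in 60 would leave a 95% upper bound of about 3/60, or 5%, and more if failures cluster.

The line is normal only if both columns meet my margin. Partial failure would mean the ligase contributes without being essential, though I would check mitochondrial differentiation and axonemal polyglycylation for an earlier cause. For now, the legend will say that males are fertile and cone movement appears normal.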